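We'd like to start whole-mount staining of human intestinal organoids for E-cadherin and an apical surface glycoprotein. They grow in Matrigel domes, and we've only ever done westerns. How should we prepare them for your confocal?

I'd release the organoids from the Matrigel and stain them in suspension, since the gel slows antibody penetration and adds background. Start with organoids around 100 to 200 µm across.

- Dissolve the domes in cold Cell Recovery Solution for 30 to 60 minutes on ice. Let the organoids settle, then rinse with cold PBS.
- Fix in 4% paraformaldehyde for 30 minutes at room temperature and wash three times.
- Permeabilize in PBS with 0.5% Triton X-100 for 30 minutes, then block for two hours in PBS with 5% donkey serum and 0.1% Triton.
- Add primaries in block overnight at 4°C with rocking, starting at 1:100. Choose different host species and check that both are validated for immunofluorescence, as western antibodies may only recognize denatured protein.
- Wash three times for an hour each, then incubate overnight in the dark with donkey Alexa Fluor 488 and 568 secondaries at 1:500, DAPI at 1 µg/mL and far-red phalloidin.
- Repeat the washes and mount in fructose-glycerol clearing solution under a #1.5 coverslip, with a 0.25 mm spacer to prevent crushing.

Coat tubes and wide-bore tips with 1% BSA, because losing organoids to plastic is the classic first mistake. Include a sample without primaries, as luminal debris often fluoresces.

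E-cadherin should outline the cell contacts, with the glycoprotein lining the lumen along the bright phalloidin band. If only the apical stain is missing, break a few organoids open before staining. Signal in those means poor access, so extend permeabilization and give the primaries two days. If your target is a secreted mucin, Carnoy's fixation and paraffin sections preserve it better.

For thin cysts that collapse during harvesting, grow small domes in coverglass chambers and stain in place, accepting more background.

Allow three days for preparation. At the confocal, we'd start at 20x, then take stacks with a long working distance 40x immersion objective at about 0.5 µm steps.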